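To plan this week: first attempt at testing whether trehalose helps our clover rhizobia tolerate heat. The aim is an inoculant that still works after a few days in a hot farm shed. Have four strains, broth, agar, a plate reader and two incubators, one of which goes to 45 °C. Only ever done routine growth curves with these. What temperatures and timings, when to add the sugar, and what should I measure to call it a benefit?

I'll measure survival by colony counts after heating, since the inoculant needs to stay alive in the shed and optical density also counts dead cells. This week's job is to find a challenge that kills 90 to 99%, then use it for the trehalose comparison.

First I'll grow all four strains at 28 °C to early stationary phase, about two to three days, and match their densities. Small, sealed aliquots go at 40 °C, sampled at 0, 6, 24 and 48 hours, followed by a run at 45 °C for 0, 0.5, 1, 2 and 4 hours. Using one tube per time point avoids cooling the rest, and a thermometer in a dummy tube shows the warm-up time. Spotting 10 µL of tenfold dilutions saves agar. Colonies need three to five days at 28 °C, so counts will run into next week. If everything dies, I'll drop to 37 °C.

For the comparison, I'll start with 100 mM filter-sterilised trehalose in four treatments: none, during growth only, added just before heating only, and both. Washing and resuspending the cells in the same buffer keeps those separate. Rhizobia can feed on trehalose, so I need matching tubes at 28 °C to reveal growth masquerading as protection. Equimolar sucrose will show whether a cheaper sugar does as well. To keep it manageable, I'll begin with the hardiest and most sensitive strains, using three independent cultures each.

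I'll call it a benefit if the log loss from each treatment's own starting count is consistently at least 0.5 smaller with trehalose, or about threefold better survival. A negative result in liquid won't settle it, because trehalose is best known for protecting cells during drying, which matters if the product goes on seed.

The best treatment then goes into the intended carrier for three to five days at shed temperatures, ideally measured with a logger, followed by counts and a check that the survivors still nodulate clover.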